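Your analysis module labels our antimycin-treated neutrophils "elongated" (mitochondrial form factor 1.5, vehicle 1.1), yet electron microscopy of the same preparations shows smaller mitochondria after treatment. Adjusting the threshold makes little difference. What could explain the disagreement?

Your mitochondria are probably fragmenting. Form factor measures departure from a circle, and at 1.1 your controls are near the minimum of 1. Budding or constriction during fission can therefore raise it to 1.5 without any fusion.

Small mitochondria may also be clustering and being segmented as single objects. Neutrophils have little room between their nuclear lobes, and no threshold can separate objects closer than about 250 nm.

If you use TMRM or a potential-sensitive MitoTracker, suspect the stain too. Antimycin depolarises mitochondria, leaving dim signal with ragged outlines. Repeating with TOM20 or HSP60 immunostaining avoids this.

Round mitochondria that become thin or curved rods also have a higher form factor but give smaller profiles in a thin EM section.

To distinguish these, overlay the masks on raw images from about twenty cells per group. Buds or dumbbells suggest fission, beaded clumps suggest merging, faint ragged patches suggest dye loss, and smooth rods suggest real shape change. Then check your existing micrographs for clustering and measure profile length (maximum Feret diameter) and width, comparing distributions from 100 to 150 mitochondria per condition across preparations.

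For the next run, collect z-stacks with roughly 70 nm pixels and 0.2 µm steps, deconvolve, and segment in 3D. If that is inconclusive, use super-resolution or serial-section EM. Meanwhile, report size, count and form factor, replacing "elongated" with "consistent with fragmentation". Confirming active budding takes live imaging.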